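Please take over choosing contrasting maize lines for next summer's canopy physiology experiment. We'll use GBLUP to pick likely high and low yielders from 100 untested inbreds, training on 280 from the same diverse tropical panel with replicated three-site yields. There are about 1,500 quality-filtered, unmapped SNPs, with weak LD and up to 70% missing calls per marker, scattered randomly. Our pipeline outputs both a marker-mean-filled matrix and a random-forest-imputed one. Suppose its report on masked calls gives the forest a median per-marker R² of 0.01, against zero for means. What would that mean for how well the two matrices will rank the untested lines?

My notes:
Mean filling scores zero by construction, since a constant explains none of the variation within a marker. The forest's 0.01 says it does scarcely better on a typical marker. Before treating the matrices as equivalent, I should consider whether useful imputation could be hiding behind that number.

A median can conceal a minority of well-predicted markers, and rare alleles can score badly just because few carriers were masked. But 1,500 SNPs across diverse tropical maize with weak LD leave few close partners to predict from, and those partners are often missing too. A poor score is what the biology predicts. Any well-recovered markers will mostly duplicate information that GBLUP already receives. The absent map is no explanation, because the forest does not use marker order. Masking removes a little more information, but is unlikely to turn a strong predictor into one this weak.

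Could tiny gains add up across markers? They might, because GBLUP sums resemblance over every marker, and here a large share of the cells are filled in. Means pull each line towards the panel average, whereas forest fills can make relatives resemble one another even when individual guesses are poor. The masking report doesn't score those relationships, so it cannot establish that the matrices are equivalent.

That is as far as deduction goes. From experimental tests of these methods, on a limited range of crops, it turns out that means usually suffice when gaps are few, while at missingness like ours forests can predict traits noticeably better despite almost no median recovery. Why remains uncertain, and not every trait benefits.

I read the 0.01 as a warning against trusting individual imputed calls, with a real chance that the forest still ranks yield better. It will be my default, and the final choice will rest on repeated cross-validation of yield in the 280 phenotyped lines, using the same folds for both matrices. Only then will I pick the tails of the 100.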